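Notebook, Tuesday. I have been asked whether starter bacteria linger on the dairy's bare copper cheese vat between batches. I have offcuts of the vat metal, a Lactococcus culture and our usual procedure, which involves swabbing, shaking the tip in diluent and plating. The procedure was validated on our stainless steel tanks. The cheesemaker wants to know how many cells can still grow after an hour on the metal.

I can't rely on that validation here. Copper probably leaves cells damaged enough to die during swabbing and shaking, yet able to recover if pressed onto gel. Contact counts could be 100–1,000 times higher, despite near agreement on steel, so my blank plates could falsely reassure her.

Since she wants everything that can grow, I'll base my answer on contact plates. I don't know the gap for Lactococcus, so I'll also sample separate, matched copper and steel pieces both ways. For each metal I'll subtract mean log10 swab count from mean log10 contact count, then see how far copper's difference exceeds steel's.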